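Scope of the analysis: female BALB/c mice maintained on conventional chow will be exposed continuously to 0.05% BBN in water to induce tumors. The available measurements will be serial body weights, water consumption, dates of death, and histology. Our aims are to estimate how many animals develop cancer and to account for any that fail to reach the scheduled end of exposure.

Wasting and death before week 20 are expected and will be provisionally attributed to invasive upper tract urothelial carcinoma. Cancer there affects approximately 85–90% of evaluable females by 17–20 weeks, whereas bladder cancer affects under 20%, so examining only bladders would overlook most disease. We will stop around week 17 and section both renal pelves, both ureters throughout, and the bladder in survivors and decedents alike. Since supporting data are few, final attribution requires upper tract invasion and normal drinking; otherwise we will seek another cause. One documented diet will be used, as feed can redirect tumor site.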